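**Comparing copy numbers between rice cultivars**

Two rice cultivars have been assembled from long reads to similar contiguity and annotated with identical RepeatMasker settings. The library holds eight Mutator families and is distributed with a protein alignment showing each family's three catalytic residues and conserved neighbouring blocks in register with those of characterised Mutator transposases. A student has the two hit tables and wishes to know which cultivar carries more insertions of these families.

A direct count is appropriate here. The one preliminary question is what supports the family classifications, because annotation software reproduces them without testing them. Where an entry has only an inherited name, as with some vertebrate repeats called Mutator, thousands of good matches may be credited to the wrong superfamily. Such an entry must be checked against the transposase catalytic domain first. In this example, the accompanying alignment already supplies that evidence for all eight families, so no further validation is needed.

Begin by resolving overlapping matches so that each locus is assigned to one family. Join fragments that belong to a single interrupted element, since counting rows would count that insertion more than once. Apply the same length and score criteria to both cultivars. Then tabulate insertions per family, sum them for each assembly, and compare the totals.

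Present the family counts beside the totals, as one expanded family may account for most of a difference. Cite the library version and its alignment as the basis of the classification.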